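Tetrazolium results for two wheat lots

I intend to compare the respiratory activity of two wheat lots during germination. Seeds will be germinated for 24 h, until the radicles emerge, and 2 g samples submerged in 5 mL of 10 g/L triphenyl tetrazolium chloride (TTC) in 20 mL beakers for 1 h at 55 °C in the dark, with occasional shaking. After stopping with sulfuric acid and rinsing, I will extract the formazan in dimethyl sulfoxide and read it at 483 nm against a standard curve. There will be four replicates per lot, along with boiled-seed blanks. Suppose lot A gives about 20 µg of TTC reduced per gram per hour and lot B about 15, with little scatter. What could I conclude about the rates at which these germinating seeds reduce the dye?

The obvious reading is that lot A reduces the dye about a third faster than lot B, and so has greater dehydrogenase activity during germination.

The difficulty is staining at 55 °C. Dry wheat tolerates that temperature fairly well, but hydrated seeds with emerged radicles do not. A 5 mL bath warms within minutes, so for most of the hour the embryos will be suffering membrane damage and enzyme inactivation. The formazan will reflect an early burst of reduction plus whatever activity survives.

Giving both lots the same treatment does not cancel this, because they may lose activity at different speeds. A lot that is further into germination could be both more active and more heat-sensitive, so even the ranking could reverse. Boiled blanks correct only for background colour and non-enzymatic reduction, and low scatter shows only repeatability.

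You can conclude that A formed more formazan under damaging heat, but neither figure measures the normal germinating rate. Repeat the staining at about 25–30 °C, checking that colour accumulates linearly with time.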